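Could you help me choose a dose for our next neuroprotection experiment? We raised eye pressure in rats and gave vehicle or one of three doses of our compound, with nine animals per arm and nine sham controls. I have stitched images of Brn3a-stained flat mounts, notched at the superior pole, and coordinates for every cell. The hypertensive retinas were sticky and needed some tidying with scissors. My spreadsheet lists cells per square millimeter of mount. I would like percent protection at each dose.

Recalculate the densities first, because your dose ranking depends on what those scissors removed. The retinal margin is poor in ganglion cells, so trimming it raises the average. If vehicle retinas were trimmed most, both the injury and the benefit will look too small. If one dose arm was trimmed most, it can look falsely protective. Totals are no escape, since trimming lowers them.

1. With treatment concealed and all images at one scale, outline the tissue without the relief cuts and mark the optic disc.
2. Give each tissue pixel a distance from the disc, an angle from the notch and a cell count.
3. Group the pixels into thin rings and sort each ring by angle. Remove the empty pixels in relief cuts, then lay the rings out as centered rows, keeping counts attached. Leave holes and folds in position as missing data. This stops differently placed cuts from eating into the overlap.
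4. Align the resulting masks from all five arms at the disc, and keep only positions present in every retina. This is the step that makes the arms comparable.
5. Divide each animal's count in that shared region by the region's area.
6. Subtract each mount's area from the area of the union of all masks to estimate missing tissue, and compare arms. Inspect the margins, since shrinkage and eye size also affect area. Subtract the mean sham map from each retina's map to find local damage.
7. Using the new group means, calculate protection = 100 × (dose − vehicle) / (sham − vehicle). Bootstrap animals within arms for confidence intervals. The ratio is unstable unless sham and vehicle are clearly separated.

Take forward the lowest tolerated dose that gives close to the best protection, or two doses if the intervals cannot separate them. Show the original densities alongside, and state that protection in the excluded periphery remains unmeasured.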